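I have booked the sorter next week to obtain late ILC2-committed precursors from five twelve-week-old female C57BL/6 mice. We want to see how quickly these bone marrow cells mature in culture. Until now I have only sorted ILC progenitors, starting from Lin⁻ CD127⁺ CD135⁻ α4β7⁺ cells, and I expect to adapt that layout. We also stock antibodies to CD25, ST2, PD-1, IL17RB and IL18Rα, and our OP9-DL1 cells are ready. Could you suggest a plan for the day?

The most important change is to take α4β7 out of your gating hierarchy. It served you well for progenitors, but it wanes with the arrival of IL17RB and is low at the stage you now want. Your old layout would send many of those cells to waste.

1. Prepare the full stain and fluorescence-minus-one tubes. Include α4β7 and CD25 for information only.
2. Remove dead cells, doublets and everything positive for CD3ε, CD4, CD5, CD8α, CD11b, CD11c, CD19, NK1.1, Gr-1, B220 or Ter119.
3. Draw your CD127⁺ CD135⁻ gate and pass all of it to a plot of ST2 versus IL18Rα.
4. Keep the ST2⁻ IL18Rα⁺ region. Committed precursors still express IL18Rα, which is lost only as ST2⁺ cells mature. Do not swap ST2 for CD25, or the few percent of ILC2s that lack CD25 will enter your wells and look like rapid maturation.
5. Display PD-1 versus IL17RB and sort the PD-1⁻ IL17RB⁺ cells. Your familiar progenitors will be PD-1⁺ IL17RB⁻, with early committed cells in the double-positive quadrant. Judge positive PD-1 and IL18Rα staining from the progenitors, and positive ST2 and IL17RB staining from ILC2s.
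6. Overlay the three fractions' α4β7 histograms, expecting bright progenitors and dim late precursors. If you are tempted to add a gate, backgate first to see how many targets it removes.
7. Fix a spare aliquot and confirm that the target lacks T-bet and RORγt. GATA3 will not settle the stage, because it is already high in progenitors and dips a little in late precursors.
8. Plate the sorted cells on your OP9-DL1 stroma with IL-7 (20 ng/ml) and SCF (50 ng/ml). Look for a majority of CD25⁺ ICOS-high ILC2s on day five.

Support for this developmental order remains limited, so treat that culture as a check on your sort as well. To claim that every cell is committed, you would need clonal assays.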